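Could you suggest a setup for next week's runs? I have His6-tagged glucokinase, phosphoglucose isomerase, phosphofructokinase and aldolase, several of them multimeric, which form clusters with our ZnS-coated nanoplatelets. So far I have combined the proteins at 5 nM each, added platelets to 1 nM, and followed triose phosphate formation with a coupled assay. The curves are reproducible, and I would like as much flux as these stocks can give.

Add the enzymes to the buffered platelets individually: glucokinase, isomerase, phosphofructokinase, then aldolase. Mix gently and wait 10 minutes after each. Attachment is fast and tight, so arrival order probably decides who sits together. Expect your present cocktail to be slower, and backward loading slower still.

Also try supplying a quarter of the platelets ahead of each enzyme, keeping 10 minutes between additions. That helps further with quantum dots but is unproven with platelets.

Other labs report mixed outcomes, so run both beside your current preparation in unshaken triplicates, matching concentrations and final incubation.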